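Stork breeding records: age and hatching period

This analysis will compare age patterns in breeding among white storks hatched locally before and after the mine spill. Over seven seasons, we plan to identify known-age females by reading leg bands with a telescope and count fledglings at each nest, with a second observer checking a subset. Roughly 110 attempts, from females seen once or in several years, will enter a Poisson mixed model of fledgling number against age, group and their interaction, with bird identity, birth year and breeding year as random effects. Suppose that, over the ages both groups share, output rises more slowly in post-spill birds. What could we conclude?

My first question is whether the birds I see at older ages are comparable to those I see young. If poor breeders disappear early, or good ones start late, average output rises even when no individual improves. That would cancel only if both groups were filtered alike, which early exposure might prevent. Bird identity helps, but females seen once provide no information on individual change.

How much could this contribute? As a rough illustration, if lasting differences between females have a standard deviation of half a fledgling, losing the worst quarter from just one group raises its mean by about 0.2. With 110 attempts, a clearly detectable interaction probably needs the groups' gains to differ by something nearer a whole fledgling. Turnover could contribute, but it would have to be strong and lopsided to explain everything.

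I also notice that the groups reach the same age in different calendar years, so a poor season could flatten one curve. The breeding-year effect addresses this, using seasons in which both groups breed, although seven seasons give imperfect adjustment. A steady trend common to all birds would mainly shift the groups' levels at a given age, leaving their slopes similarly affected. Birth period is harder to interpret, because food supply, colony density and rearing weather may have changed along with contamination, and there are few cohorts.

Provided the interaction's interval excludes zero, I would conclude that, among observed breeding females and over the shared ages, fledgling output increases less with age in the post-spill group. That is consistent with a lasting effect of early exposure, but does not establish the cause or imply lower lifetime output, since a flatter curve can also start higher. Before saying that individual females improve more slowly, I would split age into each bird's mean and her deviations from it, and check that the interaction persists within birds.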